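Anyone delivering a signalling protein to mouse blood progenitors in tiny lipid-protein disks would expect the packaging to be inert. Yet empty disks increase cell numbers too, and nobody knows why. Measured against buffer, the cargo collects credit for the carrier's work. A treatment can do more than its active ingredient does, which brings me to your plan.

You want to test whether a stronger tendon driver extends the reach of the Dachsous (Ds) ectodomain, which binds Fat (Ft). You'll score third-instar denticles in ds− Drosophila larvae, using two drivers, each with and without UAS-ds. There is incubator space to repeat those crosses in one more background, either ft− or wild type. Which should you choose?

Increasing the dose increases everything about a treatment, including any burden unrelated to its purpose, so even a dose response needn't be specific. Think of overexpression as your package and Ft binding as its cargo. If the package disturbs distant cells, you could conclude that more Ds signals farther when it doesn't. Wild type would show that the construct works, but wouldn't separate these explanations.

Choose ft−. Rows two cells from the tendons can shift even there, where Ds–Ft signalling is impossible. The cause is unknown, and you'll have to measure whether it grows with dose. Give each driver its own baseline in each mutant, and score at least five larvae per genotype blind. For each driver and row, subtract the transgene's shift in ft− from its shift in ds−. Claim a longer reach only if the remaining shift toward the tendon extends through more consecutive cells with the stronger driver.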